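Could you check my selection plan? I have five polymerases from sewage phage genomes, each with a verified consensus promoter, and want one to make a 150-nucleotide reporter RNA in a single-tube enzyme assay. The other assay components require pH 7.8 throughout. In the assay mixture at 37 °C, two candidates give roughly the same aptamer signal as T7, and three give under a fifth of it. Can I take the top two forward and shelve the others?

Yes, go ahead with those two. A screen near pH 8 can mislead when you are free to choose the transcription conditions, because some phage polymerases produce several times more RNA near pH 6.5. Your enzyme has to work at 7.8 alongside everything else in the tube. You have therefore measured the performance that matters, and an acidic optimum would not change your choice.

Repeat the two leaders and T7 in the complete assay mixture, using equal enzyme and template concentrations and your intended incubation time. Subtract the no-enzyme blank from each reading, then divide each candidate's value by T7's.

Next, purify the 150-nucleotide product, measure its mass and run it on a denaturing gel. Multiply total yield by the full-length fraction to get usable yield, since a bright signal does not establish that the transcript is complete. If double-stranded RNA interferes with your assay, compare that as well. Choose the enzyme that reproducibly gives the most usable RNA, and record the other three as weak under your assay conditions.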